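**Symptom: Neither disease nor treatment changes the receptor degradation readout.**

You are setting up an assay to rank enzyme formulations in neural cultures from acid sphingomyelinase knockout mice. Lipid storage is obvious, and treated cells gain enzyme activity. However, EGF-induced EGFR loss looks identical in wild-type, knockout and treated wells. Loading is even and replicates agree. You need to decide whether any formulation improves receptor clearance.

**Possible cause:** The disease may spare EGFR. Neurons with lysosomal storage can degrade it normally while retaining other cargo, so an EGFR assay can overlook both a defect and its correction.

**Remedy:**

1. Add a reporter that enters differently, such as the raft-dependent coxsackievirus and adenovirus receptor (CAR). This matters more than extra replicates.
2. Use differentiated neurons for every group, because progenitors can clear both receptors despite the disease.
3. Expose separate wells to EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob. Use 200 ng/mL for 15 minutes at 4°C, then chase without ligand at 37°C.
4. Sample CAR at 0, 0.5 and 2 hours and EGFR at 0, 0.5, 4 and 24 hours. Optimize until wild-type loss is unmistakable.
5. Blot, normalize to actin, divide by the baseline ratio and multiply by 100.

**Reading the outcome:** Retention of CAR alone indicates a cargo-selective defect, so rank formulations by how well they restore its loss. Surface labeling can show whether uptake is the blocked step. Support for this pattern is narrow, so confirm a difference between knockout and wild-type neurons before screening.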